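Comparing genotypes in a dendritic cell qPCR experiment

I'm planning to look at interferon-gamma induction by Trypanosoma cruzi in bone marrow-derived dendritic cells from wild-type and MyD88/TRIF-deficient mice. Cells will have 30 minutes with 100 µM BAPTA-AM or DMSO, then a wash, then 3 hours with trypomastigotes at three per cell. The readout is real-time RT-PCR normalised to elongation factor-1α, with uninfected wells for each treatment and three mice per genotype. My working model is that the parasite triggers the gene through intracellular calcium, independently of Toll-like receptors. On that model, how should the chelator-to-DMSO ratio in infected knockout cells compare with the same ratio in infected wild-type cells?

Each ratio compares a genotype with itself, so any difference in overall responsiveness cancels, leaving the fraction of expression that survives chelation. If the same calcium pathway drives the gene with or without the adaptors, that fraction should be the same.

I did consider whether 100 µM BAPTA-AM could simply poison the cells. It is a high loading concentration, and the chelator stays trapped after washing. However, exposure is brief, you harvest at 3 hours, and normalisation corrects for simple cell loss. Wholesale toxicity is unlikely, although some general suppression of induction is plausible. Host calcium also assists trypomastigote entry, so chelation could reduce the stimulus itself. To upset your comparison, either effect would have to differ substantially between genotypes, and there is no good reason to expect that from losing MyD88 and TRIF.

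On your model, then, both ratios should be well below one and approximately equal, giving a knockout-to-wild-type ratio of ratios near one. They will approach zero if chelation is effective and basal expression is small. A substantially lower ratio in the knockout would suggest that wild-type cells have an additional, chelator-resistant contribution through the adaptors. Matching ratios would be consistent with your model, but to claim specific calcium signalling to the gene you would also want comparable parasite entry and preserved induction of a calcium-insensitive transcript.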